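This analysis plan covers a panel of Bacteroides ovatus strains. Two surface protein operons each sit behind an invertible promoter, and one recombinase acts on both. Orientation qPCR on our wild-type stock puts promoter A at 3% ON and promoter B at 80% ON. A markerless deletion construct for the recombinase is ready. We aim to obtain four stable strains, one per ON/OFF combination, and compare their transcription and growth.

Deletion preserves whichever orientations a cell already has. Assuming independence, A-ON/B-OFF occurs at p = 0.03 × 0.20 = 0.006. Finding it with 95% probability takes n = ln(0.05)/ln(1 − p), or about 500 independent deletants, and colonies from one integrant may be even less varied. We will therefore derive the panel from one deletant by temporarily restoring its recombinase from a plasmid, which can remove the wild type's bias.

1. We will confirm one markerless deletant, whatever its orientations.
2. We will clone the intact recombinase gene with a working promoter into a replicating E. coli–Bacteroides shuttle plasmid. An integrating vector is unsuitable because the gene must be lost later.
3. We will introduce the plasmid and grow under selection.
4. We will run orientation PCR beside the parent and wild type, extending passage or adjusting expression until both orientations of each promoter are well represented.
5. We will passage several independent cultures without antibiotic, plate them, and patch for sensitive colonies, passaging further if these are scarce. Plasmid loss locks each cell's new combination.
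6. We will type both promoters in cured clones, recalculating n from the first batch. A combination at 10% needs about 30 clones.
7. We will restreak and store several independent isolates per combination.

Accepted isolates must lack the plasmid and intact gene by PCR and retain single orientations after passage. Continued flipping would suggest a second recombinase. We will sequence each switch, since inverted repeat number can vary and may affect transcription. We will measure both transcripts in all four combinations, because one locus can influence the other, and check settling before comparing optical densities.

Evidence for the loss of bias comes from endpoint PCR with one recombinase in one species, so we will calibrate curing times and frequencies ourselves. If curing fails or a combination never appears, we will use allelic exchange.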